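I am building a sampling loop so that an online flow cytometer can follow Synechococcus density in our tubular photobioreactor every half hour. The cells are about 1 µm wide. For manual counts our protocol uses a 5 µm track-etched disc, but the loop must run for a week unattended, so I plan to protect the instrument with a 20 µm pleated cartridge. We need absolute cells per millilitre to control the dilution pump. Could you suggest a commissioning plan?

Change the guard filter to 35 µm pleated polypropylene before you commission anything. With a 20 µm cartridge, pleated or spun-bonded, expect to lose a third to a half of the cells, which would make your controller read the reactor as too thin. Your disc gives almost complete recovery, and a 35 µm pleated cartridge can do about as well, though I would not take that on trust for your particular model.

Count a well-mixed bottle of reactor culture, then feed it through the entire loop at operating flow and volume, flushing out the priming liquid first. Divide the concentration measured at the end of the loop by the starting concentration, allowing for any dilution. Do the same with the disc as prefilter, and run the pair two or three times. You need not establish whether missing cells are stuck in the fibres or lost further on, since either would disqualify the setup.

If the loop reads clearly low, try a coarser grade that still protects the instrument, or another make, and recount. Connect the dilution pump only when cartridge and disc agree.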